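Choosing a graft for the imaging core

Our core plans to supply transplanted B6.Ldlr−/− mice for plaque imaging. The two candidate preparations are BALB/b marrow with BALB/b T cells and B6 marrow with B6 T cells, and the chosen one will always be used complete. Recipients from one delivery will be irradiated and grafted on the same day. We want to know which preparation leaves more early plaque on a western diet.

The standard allogeneic versus syngeneic comparison changes strain and mismatch at once, which is a flaw when the question concerns alloreactive T cells. BALB/b T cells enlarge lesions, although BALB/b grafts can yield smaller ones than B6 grafts from a different run. Reports from different labs conflict, so anyone asking that question should check both donors, with and without T cells, side by side.

Here the whole preparation is being chosen. Strain and mismatch are both part of that choice, and there is only one run, so two groups suffice.

1. Randomize recipients within each sex, so that the groups start alike.
2. After 9 Gy, inject five million marrow cells and five million splenic T cells intravenously, keeping doses equal for a fair comparison.
3. Start eight weeks of 21% fat, 0.15% cholesterol diet on day ten, since chow leaves little to image.
4. Score roots and whole aortas blind to avoid bias, and record cholesterol and chimerism to characterize each preparation.
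5. Compare the groups directly, and choose the graft that gives more plaque.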